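Dear colleague,

An effect that is cleared as time passes can look feeble simply because we arrive late. Consider tracing brain connections with manganese, which brightens MRI images. After a tiny injection into mouse cortex, some targets light up within hours and fade by the following day, probably as the source empties and clearance takes over. Scanning only then makes strong connections seem weak.

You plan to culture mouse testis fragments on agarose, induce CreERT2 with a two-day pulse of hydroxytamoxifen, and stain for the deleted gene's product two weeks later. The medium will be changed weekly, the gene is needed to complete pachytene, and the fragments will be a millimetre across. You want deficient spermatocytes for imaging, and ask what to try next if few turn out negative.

Your pulse corresponds to the injection, your negative cells to the brightness, and their death to clearance. A poor score could therefore follow a successful deletion, and send you off raising the dose for nothing.

Try earlier fixation first. In intact mice, spermatocytes can be emptied of a protein within days, without dividing, and then die unreplaced until escapers predominate. For cultures this is only a suspicion. Fix sister fragments at washout and every two days for eight days, alongside treated Cre-negative fragments. Selection should appear as an early peak in the negative fraction, followed by a fall in both that fraction and pachytene counts. Image at the earliest point when most are negative and counts still hold.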